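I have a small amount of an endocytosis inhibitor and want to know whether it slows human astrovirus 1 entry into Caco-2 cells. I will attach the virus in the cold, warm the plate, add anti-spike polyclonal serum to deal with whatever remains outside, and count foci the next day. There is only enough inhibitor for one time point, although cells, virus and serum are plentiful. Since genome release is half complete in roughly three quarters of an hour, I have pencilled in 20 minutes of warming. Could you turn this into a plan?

The usual reasoning is that uptake precedes uncoating, so the warming period should be shorter than the genome release time. Its flaw is that your plate measures escape from antibody, which can be much slower than either event. With this virus and polyclonal serum, expect half-escape at around two hours. At 20 minutes, your controls may have too few foci for any inhibition to show. Find the interval with vehicle first, which costs no inhibitor.

1. Settle on one serum lot, dilution, exposure time and temperature. A 1:50 dilution for an hour is a reasonable start. Recalibrate after any change, since a monoclonal, for instance, may put the midpoint nearer one hour.
2. Apply serum to bound virus that has never been warmed. Almost no foci should appear. If many do, look for weak neutralization or accidental warming.
3. Warm vehicle wells for 0, 30, 60, 120, 180 and 240 minutes, with and without serum afterward. Continue longer if counts are still climbing. If more than half has escaped by 30 minutes, repeat with 5, 10 and 20 minutes.
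4. Calculate escaped fraction = foci with serum / foci without serum, and interpolate the time at which it reaches 0.5.
5. Test inhibitor and vehicle at that time with identical serum treatment. Divide each by its own serum-free wells, so reserve compound for those too. Slower entry gives a smaller fraction.

If the pilot is impossible, warm for two hours. That is only a starting estimate, because it rests on little evidence and the serum temperature behind it is uncertain.

When you have more compound, check any delay with an antibody-free method such as neutral red photoinactivation. Compare fold changes in half-time, and do not subtract one assay's time from the other's. A true internalization time would require inactivating surface virus chemically or enzymatically.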